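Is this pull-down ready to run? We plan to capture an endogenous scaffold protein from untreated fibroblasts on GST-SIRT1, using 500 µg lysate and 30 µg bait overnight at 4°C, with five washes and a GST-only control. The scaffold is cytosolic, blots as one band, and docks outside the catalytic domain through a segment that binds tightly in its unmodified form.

Best answer: An enzyme used as bait makes me pause, because the cells contain that enzyme too. If it grips its target by a group that it then removes, the lysate may hold mostly product, which binds poorly. That is probably why a sirtuin substrate can blot strongly in the input yet barely be captured, unless the living cells are first given nicotinamide.

For that to happen, though, binding has to depend on the removable group. Your scaffold docks away from the active site and needs no modification to do so, so deacylation takes away nothing that the bait requires. Harvest the fibroblasts untreated and run the pull-down as written.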